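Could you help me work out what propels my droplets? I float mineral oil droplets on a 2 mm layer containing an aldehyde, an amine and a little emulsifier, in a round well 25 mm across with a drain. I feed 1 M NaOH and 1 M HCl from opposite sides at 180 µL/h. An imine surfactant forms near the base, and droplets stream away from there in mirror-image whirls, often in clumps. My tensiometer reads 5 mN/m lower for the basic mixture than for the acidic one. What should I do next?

Treat the whirls and the clumps as two questions. Your feeds may produce the whirls unaided, even if the clumps need the imine, so the direction of streaming does not show Marangoni driving.

1. Size up the candidates from depth h, width L, viscosity μ and feed rate Q. Pumping is about Q/(hL), or 1 µm/s. Buoyancy is about Δρgh³/(48μL), and your feeds differ by roughly 0.02 g/mL, allowing around 1 mm/s before dilution. Surface tension gives Δγh/(4μL). Your reading would imply 100 mm/s, but it is an upper bound, and the difference sustained in the well may be far smaller.

2. Keep buoyancy on the list whichever way the surface moves. A simple overturning cell sends surface liquid toward the denser feed, but you have a round well, a drain and two feeds that may both sink.

3. Run once without aldehyde and once without amine, leaving the acid, base, depth and pump settings alone. This is the decisive step, because a feature seen in both runs cannot require the imine.

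4. Reverse the inlet positions and check that the pattern follows. Then feed water in place of each solution, and in place of both. Even water can produce lobes, and these runs cannot tell density from chemistry because they remove both.

5. In all runs, map flow by particle image velocimetry with about two minutes of averaging. Independently note where clumps appear and disperse. If only clumping is lost on omission, credit that to the imine. Faster whirls in the complete mixture would suggest that it contributes to circulation too.

6. Test buoyancy directly, as the omissions still contain emulsifier, salt gradients and reaction heat. Use an additive with little surface activity to match feeds and bath in density, or to invert the contrast. Flow driven by buoyancy should slacken or turn around.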